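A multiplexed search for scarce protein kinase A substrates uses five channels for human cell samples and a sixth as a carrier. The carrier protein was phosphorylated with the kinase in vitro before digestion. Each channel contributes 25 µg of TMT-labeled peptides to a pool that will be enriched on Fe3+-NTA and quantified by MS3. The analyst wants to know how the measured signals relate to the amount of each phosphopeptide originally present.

Let channel i contain an amount aᵢ of a phosphopeptide, of which enrichment recovers a fraction r. Its reporter signal is proportional to r × aᵢ. Because the channels share one tip, r cancels from every ratio. Ratios therefore cannot reveal poor capture, even as the sample reporters sink toward noise.

Nor can r be taken from unlabeled work. TMT-bearing phosphopeptides may flow through in otherwise successful buffers, including 6% acetic acid. To raise r, equilibrate and load in aqueous 0.5% acetic acid, close to pH 3.

Finding r requires another observation. For a labeled pilot containing a total amount A, the eluate's precursor area is E = krA, where k is the instrument response. Drying, desalting and mildly re-enriching the flow-through and washes retrieves a fraction q of the remainder, giving F = kq(1 − r)A. It follows that

E/(E+F) = r/[r + q(1 − r)].

This equals r when q is 1 and otherwise overstates it. The best acid concentration is not established, so evaluate the expression for both the customary and mild buffers.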